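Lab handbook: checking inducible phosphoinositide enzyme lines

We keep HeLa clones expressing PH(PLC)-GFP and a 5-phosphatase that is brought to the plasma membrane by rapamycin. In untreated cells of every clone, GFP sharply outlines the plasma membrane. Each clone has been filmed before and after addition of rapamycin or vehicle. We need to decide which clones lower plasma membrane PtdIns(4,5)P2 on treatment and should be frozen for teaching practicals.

A lipid sensor reports only the pool it can bind. When it stays cytosolic, as PH(PLC) can in Arabidopsis roots expressing an induced 5-kinase, even a large increase may be invisible, and every line needs direct lipid measurement. Our sensor starts on the membrane, visibly bound to the pool being removed. Its release is an established depletion readout in mammalian cells, so score the movies as usual.

1. **Choose healthy cells with moderate, unsaturated fluorescence.** Excess sensor can shield the lipid, and saturation distorts ratios.
2. **Subtract background and divide membrane by cytosolic intensity in each frame.** The ratio reduces the influence of brightness and bleaching.
3. **Normalize each cell to its pretreatment mean.** This allows comparison between cells with different baselines.
4. **Compare rapamycin with vehicle in three independent dishes each.** Vehicle reveals changes caused by handling or focus drift.
5. **Freeze clones showing prompt, consistent release in most cells.** That response answers the question, so no lipid extraction is needed.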